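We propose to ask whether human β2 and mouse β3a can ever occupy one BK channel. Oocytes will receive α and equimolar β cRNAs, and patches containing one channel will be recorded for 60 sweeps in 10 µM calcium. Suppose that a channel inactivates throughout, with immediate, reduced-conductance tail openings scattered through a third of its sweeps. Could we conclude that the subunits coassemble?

The equal doses caught my attention, since components sharing limited space can squeeze each other out. That is probably why enzymes tethered together to yeast fat droplets can make less product than the best one tethered singly. An imbalance is certainly expected here: for unexplained reasons, this mix behaves mostly like β2. Testing whether assembly is random would require a 4- to 24-fold β3a excess and one fitted factor correcting the ratios.

Your question, though, is whether a mixed channel can exist. The imbalance affects how often you meet one, but cannot produce its signature. Pure β3a channels give those openings in over 90% of sweeps, and pure β2 channels never do. One channel giving them in a third of sweeps indicates both subunits, whatever their overall proportions. I would accept that conclusion as proposed.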